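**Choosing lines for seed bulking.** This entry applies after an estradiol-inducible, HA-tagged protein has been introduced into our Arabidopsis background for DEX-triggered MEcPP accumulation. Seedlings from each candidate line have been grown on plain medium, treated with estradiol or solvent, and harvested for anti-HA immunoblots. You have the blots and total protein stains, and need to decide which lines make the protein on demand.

1. Identify the readout. Estradiol can lower MEcPP-triggered unfolded protein response markers without any XVE construct, despite unchanged silencing and MEcPP. Assays of those markers need the parent given both inducers before they need unstressed baselines. These blots only detect tagged protein in unstressed seedlings, so comparing within each line is sufficient.
2. Divide the HA signal at the expected size by total protein, to correct for loading.
3. Keep lines with a clear estradiol-induced band and little signal in solvent, because leaky expression weakens later comparisons.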